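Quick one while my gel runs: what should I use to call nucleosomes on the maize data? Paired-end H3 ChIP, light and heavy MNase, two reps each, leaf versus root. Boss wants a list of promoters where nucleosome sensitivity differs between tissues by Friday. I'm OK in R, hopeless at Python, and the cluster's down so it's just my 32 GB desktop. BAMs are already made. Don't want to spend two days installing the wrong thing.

Use Rsubread and edgeR, and skip nucleosome calling. Your list only needs counts in promoter windows, which your desktop will handle easily. Install both, plus rtracklayer, through BiocManager.

Make strand-aware windows from 300 bp upstream to 200 bp downstream of each TSS, using the same genome version as the BAMs. Count all eight libraries with featureCounts in paired-end mode, requiring both ends mapped and MAPQ of at least 20, since maize is so repetitive. Check the insert sizes first, then apply one range throughout, say 100 to 200 bp, using checkFragLength.

In edgeR, run filterByExpr and TMM normalization, fit ~ tissue * digest with glmQLFit, and test the interaction with glmQLFTest. That asks whether the light-to-heavy ratio differs between leaf and root, which is your sensitivity difference. Report promoters at FDR below 0.05, with the log ratio for each tissue. With two replicates you may get few hits, in which case hand over a ranked list labeled as candidates.

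Look at the MDS plot and fragment sizes before trusting it. If one tissue was digested harder, hits will track GC content, so plot the interaction against GC and correct with cqn if needed. View the top dozen in IGV too.

If broad windows dilute the signal, csaw does sliding windows with the same model. If time allows, rerun on fragments under 140 bp alone, normalized separately, since even light MNase can cut the most fragile nucleosomes short and intact ones then swamp them. Treat that as exploratory in maize. If your boss also wants positions, run nucleR on just the hit regions.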